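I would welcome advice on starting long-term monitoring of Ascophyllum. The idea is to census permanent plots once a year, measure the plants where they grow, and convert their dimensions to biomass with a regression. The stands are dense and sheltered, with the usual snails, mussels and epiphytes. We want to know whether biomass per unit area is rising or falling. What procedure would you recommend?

Build the series on measurements you can still take in a year of heavy mussel settlement. The usual predictor, length × maximum circumference², works best on harvested plants. On the shore, however, experience suggests that mussels enlarge that circumference and that separating heavily fouled shoots breaks them. A girth 10% too high gives a mass 21% too high, so you risk both false trends and damaged plots.

Basal circumference is one practical alternative. It needs little handling, although the amount of error it eliminates remains undetermined. Its calibration has roughly twice the scatter on the log scale, a reasonable price for a series you can keep going.

First, at every census, including early ones with few mussels, measure each individual over 10 cm from holdfast to longest tip, and around all its shoots 2–3 cm above the holdfast. Standardise tape height and tension, and write down the degree of fouling. You cannot go back for basal readings once a bad year arrives. Take maximum circumference as well only while shoots separate without harm.

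Second, measure length alone on individuals of 2–10 cm, and count those below that.

Third, measure a range of plants outside the plots, then harvest, clean and weigh them. Regress log mass on log(length × basal circumference), and on log length for the 2–10 cm class. Fit the usual predictor on the cleaned plants too.

Fourth, back-transform each prediction with a bias correction, sum within plots, and divide by area. Use the same predictor across years when fitting the trend.

Finally, choose that predictor using about 20 heavily fouled individuals from outside the plots. Measure length and both circumferences twice in place, watching for breakage, then harvest, clean, remeasure and weigh. Require no broken shoots, agreement between repeats, and agreement after cleaning. Adopt maximum circumference if it meets all three conditions, and otherwise the base if it does. Should both be inflated, estimate the bias from the gap between these plants' predicted and actual weights.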